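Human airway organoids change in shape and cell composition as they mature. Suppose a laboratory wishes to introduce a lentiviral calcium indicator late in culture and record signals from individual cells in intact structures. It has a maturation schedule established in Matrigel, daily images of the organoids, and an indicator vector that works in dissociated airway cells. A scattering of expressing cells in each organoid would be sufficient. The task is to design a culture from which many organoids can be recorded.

Late delivery must be planned on the day of embedding. Once pure Matrigel has set, lentivirus in the medium transduces almost nothing inside it. A half-and-half composite of Matrigel and 0.5 wt% alginate microgels can raise labeling to the great majority of organoids. One would not guess this from the Matrigel between the particles or from handbook mesh sizes for alginate, and neither should be used to rule it out. Its mechanism has not been established.

Begin the microgels several days ahead. Combine 0.5 wt% alginate with 0.1 wt% calcium carbonate, drip in acetic acid at 1:500, and leave stirring overnight at 1,000 rpm. Give the material one minute in a blender, strain it at 100 µm, and centrifuge at 20,000g for 20 minutes. Two overnight medium exchanges neutralize and equilibrate it, after which it is pelleted once more.

Working at 4 °C, fold the packed slurry into an equal volume of Matrigel. Position the organoids at one shallow depth, as deeply buried ones grow badly, and warm to 37 °C for 5–10 minutes. The gel should relax about 95% of its stress within an hour at 10% strain. Raising the alginate concentration or slurry share alters these mechanics and may change morphology.

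When the organoids are mature, supply the indicator vector in the medium. Because this approach has support only from breast cancer organoids with one reporter, airway cultures need their own pilot. Vary dose and exposure, run suspension-transduced, pure Matrigel and vector-free controls, and check that maturation remains normal. Several days later, record the proportion of expressing organoids and of expressing cells within them at each depth. Failure in the composite despite success in suspension calls for checking dose, depth and microgel quality.

Finally, divide the number of labeled organoids required by the expected labeled, imageable organoids per well. Experiments requiring expression throughout the tissue should instead use cells transduced in suspension and selected beforehand.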